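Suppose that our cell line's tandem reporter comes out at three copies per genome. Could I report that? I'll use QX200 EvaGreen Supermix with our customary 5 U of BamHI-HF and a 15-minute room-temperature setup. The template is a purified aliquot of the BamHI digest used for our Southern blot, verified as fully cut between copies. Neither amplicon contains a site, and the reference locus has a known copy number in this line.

Aneuploidy would be most people's first objection, but knowing your reference's copy number answers it.

Your setup does resemble one that undercounts, in which linked targets are supposed to come apart during a brief wait in amplification mix. BamHI-HF barely cuts in this supermix at room temperature, for no known reason. Starting from intact DNA, you could have several reporters sharing a droplet, and would need a gel-verified incubation at 37 °C.

That error requires copies that are still joined when they enter the mix, however. Yours have already been separated, and the separation verified, so the added enzyme has nothing left to do. Go ahead with your usual setup, and if it gives three copies, report three.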